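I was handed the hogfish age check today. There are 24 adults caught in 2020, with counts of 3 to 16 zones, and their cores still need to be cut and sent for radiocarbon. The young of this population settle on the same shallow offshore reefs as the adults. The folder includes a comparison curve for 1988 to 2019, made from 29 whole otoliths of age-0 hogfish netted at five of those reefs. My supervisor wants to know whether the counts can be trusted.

My first question is whether landing on this curve would mean what I want it to mean. That becomes doubtful when the curve is borrowed from a coral, because one colony can sit above or below local fish however neatly its points line up. On a falling curve, matching a high reference makes fish seem younger by the offset divided by the annual decline. I would then need known-age otoliths to measure the gap.

Here the curve comes from age-0 hogfish collected on these reefs. Their dates are known, they are the same species, and they lived in the nursery water that the adult cores record. There is no borrowed level to correct, so I can use the curve as supplied.

The counts put hatching between 2004 and 2017, well within the decline. Shifting the youngest fish three years later will take it just beyond the curve's end, which I will note. The work is otherwise routine.

1. I will confirm the regression of Δ14C on each juvenile's formation midpoint and draw its 95% prediction intervals.
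2. I will mill and clean a channel around each adult core, remove the core, and submit it for measurement.
3. I will date each core as 2020 minus its zone count, plus the spawning time as a fraction of the year, plus half the period the core covers in years.
4. I will plot the cores against the intervals, subtract the predicted value from each measurement, and add up the squared differences.
5. I will repeat that sum with every age raised by one, two and three years, and then lowered by the same amounts.

If the unshifted ages give the smallest sum, I will report the counts as supported over this age range. If adding years fits best, we are undercounting, and if subtracting fits best, we are overcounting. Should an adjacent shift almost tie, I will say that a one-year bias cannot be excluded. I can book the mill now.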